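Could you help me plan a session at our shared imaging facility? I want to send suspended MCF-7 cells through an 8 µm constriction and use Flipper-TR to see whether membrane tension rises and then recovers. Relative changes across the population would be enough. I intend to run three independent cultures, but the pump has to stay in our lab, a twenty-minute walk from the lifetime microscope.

Carry those cells over alive and you should expect to miss the response. My first try would be to fix them beside the pump. Live-stained MCF-7 cells fixed about a minute after compression read roughly a tenth longer than identically fixed controls. Wait another ten minutes before fixing and the rise is gone, so rehearse that first minute above everything else.

1. Stain the living cells with 1 µM Flipper-TR for 40 minutes at 37 °C.
2. Do a pilot at the facility. Split stained cells between 1× and 0.5× PBS, about 274 and 137 mOsm/L. Image half of each live and fix the rest at the same time point. You want the 0.5× cells to read longer in both cases.
3. On chip days, fix separate aliquots of each stained culture untreated, one minute after compression and ten minutes after that. Keep collections short, and include the osmotic pair as a positive control.
4. Give every tube 4% paraformaldehyde for 15 minutes at room temperature, then two PBS rinses. Just to be safe, I'd skip permeabilization and image soon afterward.
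5. Settle the cells on poly-L-lysine and image the membrane at the equator.
6. Fit a double-exponential decay, take the component carrying most photons, and express it relative to that culture's fixed, untreated control.

My bet is that the extra lifetime comes from lipid packing set by tension at the moment of fixing. That crosslinked proteins hold it there is only a hunch, and fixative might instead treat swollen or porated cells differently, which is why I want the pilot. The osmotic pair gives you a direction without calibrating tension, and you shouldn't apply a live calibration to fixed cells.

Book the pilot first. If it fails, arrange live imaging with a borrowed pump, and if it passes, fix in your lab and walk the tubes over.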